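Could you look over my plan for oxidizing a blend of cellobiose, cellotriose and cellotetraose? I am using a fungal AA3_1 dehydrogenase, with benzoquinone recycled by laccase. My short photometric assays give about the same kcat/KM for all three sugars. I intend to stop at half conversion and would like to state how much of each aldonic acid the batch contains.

Measure that in the blend itself, because longer chains can be consumed first even when individual efficiencies match. Run triplicate mixtures with your benzoquinone and laccase, sampling at about 1, 3 and 7 hours, before the sugars run out. Quantify every sugar and acid by hydrophilic interaction chromatography, calibrating each separately. From the fractional conversions f, calculate ln(1 − fA)/ln(1 − fB) for each pair and compare it with their kcat/KM ratio. The evidence for this bias comes from one enzyme, so let your own mixture decide what you report.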